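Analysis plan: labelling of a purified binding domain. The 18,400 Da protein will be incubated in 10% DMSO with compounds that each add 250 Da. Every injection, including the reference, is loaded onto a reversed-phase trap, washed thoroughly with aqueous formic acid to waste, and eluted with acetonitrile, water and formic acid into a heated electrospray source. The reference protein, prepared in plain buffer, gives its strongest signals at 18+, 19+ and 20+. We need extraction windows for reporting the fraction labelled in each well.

Windows from a DMSO-free reference can mislead when DMSO is sprayed with the protein. At roughly 5–15% in a heated source, it can lower charge even after acid unfolding, by about two or three charges near 15%, although findings vary between laboratories. Here the trap wash sends the DMSO to waste before the protein elutes. Samples and reference reach the source in the same solvent, so we will use the reference charge states without adjustment.

1. We will acquire all injections with the same wash, gradient and source settings, recording the whole envelope and averaging spectra across the elution of both protein forms.
2. We will confirm on the reference that 18+ to 20+ includes the tallest peak and has a greater summed intensity than either 17+ to 19+ or 19+ to 21+.
3. We will calculate window centres as m/z = M/z + 1.007, using average masses. For 18+, 19+ and 20+, the unlabelled protein falls at 1023.2, 969.4 and 921.0. The singly labelled protein, at 18,650 Da, falls at 1037.1, 982.6 and 933.5.
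4. We will use equal window widths for both forms, wide enough to cover each peak while excluding its neighbours, and subtract the local baseline.
5. We will sum the three areas for each form and report the fraction labelled as labelled/(labelled + unlabelled). This assumes that the two forms respond similarly. Wells showing multiple additions will be flagged for separate analysis.
6. As routine quality control, we will calculate average charge, Σ(zI)/ΣI, where I is the intensity at charge z, for the reference and the plate's vehicle control. Agreement provides a direct check that the same windows suit both.
7. We will run blanks to detect protein carryover and repeat the reference at the end of the plate to detect drift.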